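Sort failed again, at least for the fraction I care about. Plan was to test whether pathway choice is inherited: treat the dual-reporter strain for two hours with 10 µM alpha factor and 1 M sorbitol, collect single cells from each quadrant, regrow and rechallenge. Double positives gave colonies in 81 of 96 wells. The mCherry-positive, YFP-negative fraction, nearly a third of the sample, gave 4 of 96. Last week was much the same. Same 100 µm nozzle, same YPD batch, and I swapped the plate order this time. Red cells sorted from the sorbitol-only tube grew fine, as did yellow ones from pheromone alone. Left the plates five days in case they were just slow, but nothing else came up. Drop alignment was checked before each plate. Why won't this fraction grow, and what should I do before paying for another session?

Most likely that fraction is already dead. Sorbitol plus high-dose pheromone can kill many cells that tolerate either alone. Dead yeast make no YFP but can autofluoresce enough to pass as mCherry-positive, and your other fractions' growth largely clears the sorter and medium. Less likely, the gate holds debris, or intact cells that induced mCherry but cannot recover.

Before rebooking, repeat the treatments alongside the reporter-free parent, add SYTOX Blue (propidium iodide overlaps mCherry), and check by microscope or analyzer. Stained red cells, especially in the parent too, mean death. Fragments mean you need tighter scatter gates. If the red cells exclude dye, wash and watch them bud on YPD agar.

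If they're dead, replace sorbitol with 0.5 to 0.75 M KCl, which tends to kill far fewer, and recheck viability. Failing that, try less alpha factor, around 1 µM. Sort with a viability gate only if live red-only cells remain. If none do, your survivors may simply activate both pathways, leaving no choice to inherit.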